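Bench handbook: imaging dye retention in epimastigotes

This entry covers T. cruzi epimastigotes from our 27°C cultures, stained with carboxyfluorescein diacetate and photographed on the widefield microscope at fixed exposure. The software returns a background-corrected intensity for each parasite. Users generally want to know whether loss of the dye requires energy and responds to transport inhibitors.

Most people first match the incubation chamber to the culture incubator. That can leave treated and control parasites almost equally bright despite real transport, whichever instrument reads them.

1. **Run the main experiment at 37°C and a duplicate at 27°C.** Warming can multiply the responding fraction severalfold, probably by emptying controls faster. The duplicate represents insect conditions.
2. **Titrate around 7.5 mM probenecid, 600 µM indomethacin or 200 µM MK-571 in RPMI.** Underdosing also conceals inhibition.
3. **Give separate cells 40 mM azide for an hour beforehand.** Keep them and their controls in glucose-free PBS, because glucose fuels export.
4. **Load with 5 µM dye for 30 minutes, wash, and incubate dye-free for another 30.** Maintain temperature and transport inhibitor throughout so that conditions stay matched.
5. **Image chilled aliquots from before and after efflux, and check viability.** Altered loading or heat damage could mislead you.
6. **Count cells above the same-temperature control's 95th percentile.** Subtract the control's percentage to remove background positives.

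These settings come from cytometry, so first confirm that the microscope resolves the MK-571 response.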